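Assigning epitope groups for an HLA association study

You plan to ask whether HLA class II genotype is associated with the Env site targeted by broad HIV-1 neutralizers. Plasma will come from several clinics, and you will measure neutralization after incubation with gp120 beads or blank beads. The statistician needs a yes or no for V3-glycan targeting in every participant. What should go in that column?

The likely fault is entering "no" whenever gp120 fails to lower the titer much. A subset of N332-dependent broad plasmas behaves just that way, so true responders would land in your comparison group and could distort an HLA association. A negative ELISA after adsorption does not protect you from this.

To fix it, measure everyone's ID50 on wild-type pseudoviruses and corresponding single and double N332-supersite glycan knockouts. Score dependence when the reduction is greater than 2-fold in a minimum of four backgrounds, preferably of several subtypes. Examine apex, interface and membrane-proximal responses too, and allow an unmapped category.

To see whether the fault affects your samples, which matters because laboratories have had mixed results, retest a poorly depleted plasma on a virus pair that shows the reduction. Put both bead treatments in one run. A reduction still beyond 2-fold after gp120 reveals missed N332-dependent activity. If gp120 lowers the wild-type titer and erases the difference, seek other targets for what remains against that virus.

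Fill the statistician's column from the knockout scores, and lock it before unblinding the genotypes.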